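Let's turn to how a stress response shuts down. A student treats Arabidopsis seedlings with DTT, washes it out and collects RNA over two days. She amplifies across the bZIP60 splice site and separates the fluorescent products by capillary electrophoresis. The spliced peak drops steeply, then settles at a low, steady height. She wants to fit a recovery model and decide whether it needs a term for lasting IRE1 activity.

Before fitting that tail, she must learn what zero looks like. Copying the bZIP60 double hairpin can give a small spliced-size peak even when every template molecule is unspliced. Early on, real signal dwarfs it. Later it becomes a floor that mimics persistent activity and, in a simple decay fit, makes recovery look slower.

So she amplifies genomic DNA, which has never been spliced, alongside the time course. She uses replicates, comparable unspliced input and the same reaction conditions, and subtracts their signal from every time point. A no-RT tube won't do, because the artifact needs template.

She also dilutes her templates. If the unspliced peak saturates whenever the tail is visible, percentages will be inflated. She then converts peak areas to copies per microgram using serially diluted spliced RNA, processed like her samples, and subtracts the genomic background in those units.

Now she can fit. Only late points more than three standard deviations above mean background support a lasting component. Otherwise, splicing has become undetectable, although weaker activity might remain.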